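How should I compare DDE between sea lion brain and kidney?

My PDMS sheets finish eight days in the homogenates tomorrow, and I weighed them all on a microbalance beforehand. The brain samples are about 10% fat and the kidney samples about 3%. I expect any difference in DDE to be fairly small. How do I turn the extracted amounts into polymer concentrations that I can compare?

Most people would divide by starting mass, but that also counts DDE carried in by absorbed lipid. Fat percentages won't predict the excess: kidney sheets may gain twice as much as brain sheets, skewing your ratio by several percent. That pattern is tentative, so measure it with replicates and blanks.

Before extracting, wipe, water-rinse, dry and reweigh every sheet. Use C = A / [m(1 + Kf)], where A is blank-corrected DDE, m is starting mass, f is that sheet's gain divided by m, and K is DDE's lipid/PDMS partition coefficient (roughly 23 if unavailable).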